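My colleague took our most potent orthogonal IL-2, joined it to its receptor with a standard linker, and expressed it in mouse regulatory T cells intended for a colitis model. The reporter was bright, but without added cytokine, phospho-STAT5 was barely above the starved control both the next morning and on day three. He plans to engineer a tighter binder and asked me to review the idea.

Flat signals like this may arise when a tightly binding tethered ligand engages its receptor early and causes its removal, although that mechanism is unproven. More affinity could therefore disappoint, whereas a much weaker ligand may sustain signaling. He should cross weak and potent variants with several linkers, withdraw cytokine, and divide each reporter-positive fraction on day five by that on day one. He should choose on that ratio, confirming with Bcl-2 and dye dilution against starved and fed controls. The evidence is too slim to assume that the weakest will win.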